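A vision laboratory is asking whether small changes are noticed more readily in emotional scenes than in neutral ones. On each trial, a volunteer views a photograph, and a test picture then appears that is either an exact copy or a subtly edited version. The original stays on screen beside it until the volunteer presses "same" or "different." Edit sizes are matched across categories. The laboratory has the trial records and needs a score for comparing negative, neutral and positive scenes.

Calculate the usual hits minus false alarms for each volunteer and category: P(different | edited) − P(different | copy).

To see why this suffices, consider how a rejection arises. When the original must be recalled, people can reject an edited picture either by noticing the edit or by failing to retrieve the original. Such memory tests need a separately scored "similar" response. Here the original remains visible, so the retrieval failure route is absent and two responses are enough.

In a simple threshold model, let c be the probability of detecting the edit and g the probability of answering "different" without detecting one. Copies give a false alarm rate F = g. Edited pictures give a hit rate H = c + (1 − c)g. Subtraction yields H − F = c(1 − g), which contains no term for forgetting. If false alarm rates vary across categories, the standard guessing correction gives c = (H − F)/(1 − F).

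Go ahead with a repeated-measures comparison, and interpret the result as a difference in perceptual change detection.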